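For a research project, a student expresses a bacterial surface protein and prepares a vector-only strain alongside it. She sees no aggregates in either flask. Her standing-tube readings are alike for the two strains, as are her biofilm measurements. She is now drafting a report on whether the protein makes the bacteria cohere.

Cells that rarely attach while floating freely can still resist separation after being packed together.

**Question 1. What have her measurements left open?**

They leave cohesion after forced contact untested. Settling depends on suspended cells assembling into clumps heavy enough to sink, while biofilm staining depends on attachment to a surface. A protein can change neither and still slow the breakup of a pellet. So far, she can report only that it did not promote aggregation or biofilm formation under her conditions.

**Question 2. What experiment should she do next?**

She should bring late exponential cultures to OD600 0.5 with growth medium, place 5 mL of each in identical 15 mL tubes, and spin for 5 minutes at about 3,200 × g and 4 °C. Above all, she must leave both pellet and supernatant as they are, since mixing would undo the contacts being tested.

She then rolls the tubes at room temperature at 33 rpm, measuring OD600 in three 100 µL samples from the top after 0, 30, 45, 60, 90 and 120 minutes. Lastly, she resuspends each tube fully to check that growth or lysis has not made the totals unequal. She needs at least three independent experiments, with four-hour settling alongside. The procedure has not been widely tested, so she should adapt the spin and times until control dispersal spans several readings.

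**Question 3. How should she judge the outcome?**

For each curve, she calculates AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. She compares strains using one-way ANOVA and Tukey's test, treating experiments, rather than repeated samples, as replicates. A reduced area suggests stronger associations, though it cannot establish direct binding or a natural function, and packing or tube adhesion may play a part. A negative verdict requires confirmed surface display and a confidence interval for the difference contained within a previously chosen margin. Each assay should be reported separately.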